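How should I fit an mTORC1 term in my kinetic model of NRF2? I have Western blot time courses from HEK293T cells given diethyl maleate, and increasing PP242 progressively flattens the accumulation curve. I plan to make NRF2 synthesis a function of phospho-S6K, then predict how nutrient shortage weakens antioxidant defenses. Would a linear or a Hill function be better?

First establish that the term belongs, because a short half-life doesn't make synthesis mTORC1-dependent. Starvation, rapamycin and Torin1 can all preserve HEK293T induction that PP242 eliminates, so you are probably fitting an off-target effect. Evidence is modest and inconsistent across labs, so verify this yourself.

Measure normalized NRF2 with activator minus without under each of those treatments, and test against vehicle. Crucially, dose Torin1 to match PP242's suppression of phospho-S6K and phospho-4E-BP1. If induction survives everything except PP242, omit the term. If Torin1 blocks it too, validate genetically, then fit.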